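When one number summarises parts that behave differently, a strong effect in one part can vanish.

Trypanosomes lacking the modified DNA base J make extra antisense RNA near the places where transcription should stop. Sequence only polyadenylated RNA and you see peaks. Sequence everything except ribosomal RNA and they nearly disappear, probably because plentiful unchanged antisense swamps them.

In cells lining blood vessels, the regulator DLC1 blocks activation of the protein Rho at the bottom membrane. Extract the whole cell, however, and Rho from elsewhere makes DLC1 look idle. Both measurements blend the interesting part with its surroundings.

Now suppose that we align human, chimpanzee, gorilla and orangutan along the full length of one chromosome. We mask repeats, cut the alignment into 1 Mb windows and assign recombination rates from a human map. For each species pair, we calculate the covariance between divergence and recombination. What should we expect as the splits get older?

That covariance is another blend, and the regions with the most extreme values get the loudest voice. The interior corresponds to our polyadenylated RNA or bottom membrane. The ends supply the competing signal, because they recombine heavily and diverge about 5% faster. Unlike an unchanged background, they push in a direction of their own, so they can reverse the answer.

Expect, then, a positive covariance that rises with split time. You might think removing the ends would merely flatten it. Yet in the middle half it can be negative, and grow more negative with time, possibly because purifying selection works better where recombination is higher.

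The evidence is thin and labs' results are mixed, so check each chromosome. Plot divergence along it, looking for upturned ends. Calculate the covariance for the whole and for the middle half, move the cutoff to see whether the sign holds, and report both against split time.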